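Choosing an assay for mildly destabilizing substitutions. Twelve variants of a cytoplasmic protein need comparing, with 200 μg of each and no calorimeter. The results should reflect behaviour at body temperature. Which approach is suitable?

Use urea denaturation at 37°C, followed by intrinsic tryptophan fluorescence. This gives stability at the temperature of interest and can usually resolve differences of about 0.3 to 0.5 kcal/mol, provided unfolding is reversible and approximately two-state.

Prepare 16 to 20 concentrations from 0 to 8 M urea in a neutral phosphate or HEPES buffer with 150 mM salt, adding 1 mM TCEP if there are cysteines. At 50 µl and 0.05 mg/ml per point, a curve takes 40 to 50 µg, allowing triplicates in a microcuvette or UV-capable plate reader. Make the urea fresh, check its concentration by refractive index and equilibrate the samples sealed. Excite at 280 or 295 nm and follow the emission wavelength that changes most, subtracting urea blanks.

Work out the conditions on wild type first. Confirm that the curve stops shifting with longer incubation and that diluting unfolded protein restores the native signal. Then cluster the points around the transition and fit the variants with a shared m-value if their slopes agree. Multiplying this by the midpoint shift gives the stability change more precisely than extrapolating each curve to zero urea.

If the protein does not unfold fully, switch to guanidinium chloride. If there is no useful fluorescence change, use CD at 222 nm or pulse proteolysis. If unfolding is irreversible, compare the rates at which activity or soluble protein is lost at 37°C.

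A SYPRO Orange melt is a useful cross-check for about 10 µg per variant, although rankings near the melting temperature may not hold at 37°C.

If the protein tends to aggregate and a suspect variant matches wild type, heat both with and without 30% (w/v) Ficoll 70 and compare what stays soluble, diluting to the same low Ficoll concentration before spinning. Cell-like crowding favours self-association and can expose a defect that dilute buffer hides, though how often is unknown.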